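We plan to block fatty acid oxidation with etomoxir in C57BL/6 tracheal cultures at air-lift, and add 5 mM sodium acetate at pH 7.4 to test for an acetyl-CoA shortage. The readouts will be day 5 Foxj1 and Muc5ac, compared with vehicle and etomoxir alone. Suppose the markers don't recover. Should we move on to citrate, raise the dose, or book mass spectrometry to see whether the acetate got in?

All three options assume that a rescue fails through insufficient delivery. But an added compound is a perturbation too, and if it independently causes the defect, it can arrive in abundance and restore nothing.

That can happen with 5 mM acetate in mouse airway cultures, even at the right pH, possibly through feedback inhibition of fatty acid oxidation. Citrate can do the same, and more acetate is unlikely to help. Mass spectrometry might be the most misleading choice, because restored acetyl-CoA would seem to clinch the case against a shortage. The effect is thinly documented and labs get mixed results, so look for it directly.

Your next condition should be acetate without etomoxir, run alongside the other three in at least three independent, sodium-matched cultures. Its markers show roughly the best that a perfect rescue could reach. If they sit near the etomoxir level, call the rescue uninformative and titrate downward. Book the spectrometer only when a dose leaves differentiation intact.

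Meanwhile, see whether restricting cytosolic acetyl-CoA mimics etomoxir. Inhibit SLC25A1 and ATP citrate lyase separately from air-lift, and examine ciliation around day 10. This approach can reduce it, but benzenetricarboxylate and SB204990 may leave it untouched. Accept a negative only after showing that histone acetylation fell and trying knockdown or the lyase inhibitor BMS-303141.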